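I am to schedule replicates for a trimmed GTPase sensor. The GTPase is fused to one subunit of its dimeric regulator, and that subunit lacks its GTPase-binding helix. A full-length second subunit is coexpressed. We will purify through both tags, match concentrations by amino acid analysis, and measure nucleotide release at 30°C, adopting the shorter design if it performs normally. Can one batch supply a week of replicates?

Unequal protein concentration is the obvious worry, but amino acid analysis covers that. What bothers me more is that composition gets established on Monday and trusted until Friday.

Components left together can go on changing, so later measurements contain less of the starting material and more of its products. Chemists occasionally meet this when a trifluoromethyl group turns into a carboxylic acid during weeks of crystallisation, leaving them a handsome crystal of a different compound.

My change would be in pairing, with no bonds broken. Even if the helix lies outside the dimer interface, its grip on the GTPase may help hold the assembly together. Without it, the full-length subunit can leave and form wild-type homodimers. These probably stimulate release from other GTPase molecules, pulling the rate toward normal. My replicates could agree beautifully and still lead us to adopt a defective sensor.

A near-normal rate justifies dropping the helix only if this construct stays whole during measurement, so that test goes first in the calendar. I'll run early and late fractions from the second affinity column on a gel, pool only the early stoichiometric ones, and gel-filter in the cold. Both the trimmed and full-length designs then get size exclusion with multiangle light scattering at 30°C in assay buffer, fresh and after a week. If only fresh material is a single species of the right mass, each replicate needs a fresh preparation. If free dimer appears even then, I'll report the rates as those of a mixture.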